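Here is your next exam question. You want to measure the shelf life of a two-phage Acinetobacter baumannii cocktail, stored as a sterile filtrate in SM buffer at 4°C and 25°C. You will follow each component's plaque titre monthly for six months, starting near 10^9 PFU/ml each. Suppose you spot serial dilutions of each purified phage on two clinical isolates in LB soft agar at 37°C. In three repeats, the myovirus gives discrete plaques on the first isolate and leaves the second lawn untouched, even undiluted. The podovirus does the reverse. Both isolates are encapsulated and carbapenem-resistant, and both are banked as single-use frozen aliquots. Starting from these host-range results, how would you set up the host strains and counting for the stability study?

Each phage plaques on one isolate and leaves the other untouched, even undiluted, in three repeats. A mixture plated on both lawns should therefore give two separate counts, with the first isolate reporting the myovirus and the second reporting the podovirus.

Cross-plaquing would matter if one component decayed by several logs while its partner stayed high. However, the undiluted spots already presented each lawn with a heavy dose of the wrong phage, and neither plaques nor clearing appeared. The discrete plaques on the susceptible lawns also indicate productive infection, so capsule digestion alone is not being mistaken for growth.

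The isolates may have unequal plating efficiencies, but each phage will be compared with its own starting titre on the same host, so a constant efficiency cancels. A lawn in month six could differ from one on day zero, particularly through capsule loss during passage, and that would mimic decay. Single-use frozen aliquots largely remove this risk. Carbapenem resistance affects containment, but gives no reason to change counting hosts.

The host-range tests used separate phages, whereas the stored samples contain both. The partner could conceivably interfere on the plate, though it has no visible effect on that lawn and will be heavily diluted at countable concentrations. Any inactivation caused by sharing a vial belongs in the shelf-life result.

I would use the two isolates as selective hosts, growing each from a fresh aliquot to the same density every time. On day zero and monthly, I would serially dilute three separate vials per temperature and plate each on both hosts in duplicate LB soft agar overlays at 37°C, with a fixed incubation time. I would count plates with roughly 30 to 300 plaques and report each phage's log loss from baseline, letting the first to cross a preset limit define shelf life. My one check would be that the day-zero cocktail counts match the known inputs. I am confident this will resolve both components without further host development.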